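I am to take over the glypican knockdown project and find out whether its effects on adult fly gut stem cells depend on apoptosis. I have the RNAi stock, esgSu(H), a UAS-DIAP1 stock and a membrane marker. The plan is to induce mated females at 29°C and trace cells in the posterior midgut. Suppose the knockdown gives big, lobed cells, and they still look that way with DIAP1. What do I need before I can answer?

The standard move is to add DIAP1 and call whatever remains independent of apoptosis. Its flaw is that DIAP1 alone makes these stem cells bigger, and bigger cells have more convoluted outlines with or without it. I could end up crediting the knockdown with something the inhibitor supplied. That enlargement is known for one line under these conditions, so I need to see what my stock does.

First, I will set up four genotypes from the start: driver only, RNAi, DIAP1 only, and RNAi plus DIAP1. The third is the one everything rests on, and it must have the same DIAP1 line and driver as the fourth. I will match ages and induce and image them together.

Second, I will measure projected areas and compare DIAP1 only with driver only. If large cells make up a greater share, my line moves the baseline. RNAi against driver only will tell me what the knockdown does by itself.

Third, I will compare RNAi plus DIAP1 with DIAP1 only. Enlargement beyond that group supports persistence. If the two look alike, the knockdown's enlargement might have remained, or DIAP1 might have removed it and put its own in its place. I would report that as inconclusive, with no claim that apoptosis causes the enlargement either.

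Fourth, for lobing, a workable option is to compare cells of similar size across genotypes. I could take those above 50 µm², looking over their areas as I go, since that cutoff does not guarantee equal sizes and will leave few driver-only cells. I will keep the all-cell comparison beside it, because filtering can remove part of a real phenotype.

Finally, if large knockdown cells are similarly deformed with and without DIAP1, and more so than large DIAP1-only cells, I will write that this suggests apoptosis is not the main cause of their deformation. All four crosses go in together.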